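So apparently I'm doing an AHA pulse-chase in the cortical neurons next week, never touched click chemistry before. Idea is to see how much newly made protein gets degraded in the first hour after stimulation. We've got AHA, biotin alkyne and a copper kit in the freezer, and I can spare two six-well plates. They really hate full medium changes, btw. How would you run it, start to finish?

I'd label first, then stimulate. Use three wells each for time zero, stimulated, vehicle and methionine-only background.

- Save the conditioned medium and keep it warm. Methionine outcompetes AHA, so rinse gently into warm methionine-free medium, testing tolerance beforehand if possible.
- Pulse with 2 to 4 mM AHA for one hour.
- Return the conditioned medium with 2 mM methionine, harvest time zero, stimulate, and collect at 60 minutes.
- Lyse in 1% SDS in PBS without EDTA or DTT, which disrupt the reaction.
- Click equal protein following the kit, using fresh reductant, then precipitate.
- Blot with streptavidin and normalize to total protein, excluding endogenous biotinylated bands near 75 and 130 kDa.

Expect modest loss, and confirm it with 10 µM MG132 in your next prep.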